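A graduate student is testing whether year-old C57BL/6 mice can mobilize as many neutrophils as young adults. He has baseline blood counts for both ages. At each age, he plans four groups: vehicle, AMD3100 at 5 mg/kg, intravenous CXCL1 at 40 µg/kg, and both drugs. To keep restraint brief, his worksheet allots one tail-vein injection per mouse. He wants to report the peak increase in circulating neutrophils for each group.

Question 1. What is the most important change to his worksheet?

Answer. He must separate the two drugs in time. A single injection delivers them simultaneously, which at these doses can be rapidly lethal even to wild-type animals. Seeing mice do well on each drug alone would give him no warning. He should administer AMD3100 and follow it with intravenous CXCL1 after 20 minutes, since the same doses have caused no apparent harm that way. Two syringes used back to back are no substitute, and he cannot assume that a briefer pause or swapped order would work.

Question 2. How certain is the danger, and how should he check his own conditions?

Answer. It is poorly documented and unexplained, and findings from other laboratories are mixed. What is known mostly concerns irradiated, marrow-reconstituted males, so the risk in his animals has not been measured. It might not apply to smaller doses, subcutaneous dosing or different CXCR2 agonists. Waiting costs little, so he should adopt the delay and test it in a few mice of each age using his chosen routes. With humane endpoints settled in advance, he should watch constantly after the second injection. Distress means stopping to rethink the dose, route and interval.

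Question 3. How should he measure the response, and what should he expect?

Answer. Every mouse should receive two injections 20 minutes apart, with vehicle replacing any omitted drug. He should designate one injection as time zero and take small bleeds before treatment and after one, two and three hours. Fold mobilization equals the absolute neutrophil count divided by that mouse's baseline. He should also present absolute counts, because lower baselines inflate ratios.

In young adults, either drug should give somewhere near eightfold and the staggered pair about 10- to 14-fold. This is roughly additive, and at most about double one drug's effect. He can start with an extra twofold dilution for combination samples and refine it from the pilot. Finally, he should verify that mice given both drugs remain healthy and have higher counts than either single-drug group.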